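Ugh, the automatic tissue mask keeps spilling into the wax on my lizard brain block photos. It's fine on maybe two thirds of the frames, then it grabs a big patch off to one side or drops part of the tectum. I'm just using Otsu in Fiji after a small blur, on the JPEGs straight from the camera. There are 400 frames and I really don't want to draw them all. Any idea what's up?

My best bet is uneven lighting or glare, with Otsu picking a new cutoff each frame as the amount of tissue changes. Flip through the failures. A patch that stays put suggests lighting, whole-frame brightness jumps suggest auto exposure, and a patch that becomes tissue a few cuts later is buried brain showing through the wax.

Crop to the block, then try the saturation or Lab b* channel, which often separates yellowish tissue from wax better. Correct gradients by dividing by a heavily blurred wax-only frame, normalize any jumps to a wax patch, and use one threshold throughout. Fill holes and keep the large objects, checking the ventricles.

If that fails, or it's show-through, train Labkit on about ten frames, including bad ones. For stragglers, draw every fifth frame and use Interpolate ROIs. To reduce show-through on future blocks, try photographing the surface reflection through a polarizer at Brewster's angle (about 57° from face-on), with the lamp opposite, raised a few degrees for contrast.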